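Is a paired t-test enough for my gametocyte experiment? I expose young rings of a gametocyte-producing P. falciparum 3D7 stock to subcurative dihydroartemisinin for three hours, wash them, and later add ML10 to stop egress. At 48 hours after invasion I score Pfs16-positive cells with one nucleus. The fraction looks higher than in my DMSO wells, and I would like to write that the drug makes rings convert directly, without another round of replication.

**Best answer:** No statistical test on those counts can support that sentence. After rings meet dihydroartemisinin, the Pfs16-positive fraction can increase within that cycle with no detectable gain in developing gametocytes. The drug might activate a few gametocyte genes without starting the whole programme. DMSO and antibody controls cannot rule that out, and stalled asexual parasites can pass your single-nucleus rule.

You need to show that the cells develop, so repeat the experiment as follows.

1. Pick a dose that most parasites survive, judged in a parallel unblocked culture. Heavy killing makes rates unreliable.
2. Pulse on day 0, wash, and add N-acetylglucosamine to stop asexual multiplication. Heparin should also work.
3. Measure total parasitaemia in each arm on day 1, before schizonts rupture.
4. On day 4, about 96 hours after invasion, count gametocytes per red cell on Giemsa smears. This step matters most. Accept clear D-shaped or elongated forms and reject doubtful round ones.
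5. Calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Show gametocytaemia as well, because a smaller denominator alone can lift the rate.
6. Smear both arms again later to catch delayed gametocytes. If you have an early reporter such as gexp02, it helps identify cells that converted and then died.
7. Keep your 48-hour stain in an ML10 aliquot of the same cultures, label it as marker positivity, and compare treated-to-control ratios between readouts.

Claim induction only if morphology or an independent reporter confirms it. If Pfs16 rises alone, write "increased marker positivity without demonstrated conversion".

Evidence for this mismatch is thin, and its cause and usual size are unknown, so step 7 is how you check it in your stock. A null result would apply only to rings within the treated cycle.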